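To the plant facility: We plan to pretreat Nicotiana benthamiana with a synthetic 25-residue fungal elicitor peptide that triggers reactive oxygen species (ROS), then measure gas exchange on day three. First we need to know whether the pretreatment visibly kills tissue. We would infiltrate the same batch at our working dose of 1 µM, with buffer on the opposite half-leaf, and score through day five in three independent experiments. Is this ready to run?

Syringe wounds can be mistaken for lesions, but your buffer half-leaves will reveal those.

I did stop over your use of an isolated fragment in a test where a negative result matters. Fragments can do less alone than when joined to a protein, possibly because they are less stable or differently shaped. An elicitor peptide may give ROS and no death even though the same residues, fused to His-tagged maltose-binding protein, kill at 1 µM. Anyone mapping the lethal region could wrongly discard that sequence.

Yours may well be such a peptide. But the error arises only when a result for the preparation is extended to the sequence, and your question is about the preparation. If this batch at this dose leaves tissue intact, you have your answer, whatever a fusion would do.

Go ahead as written, and record the outcome as applying to the free peptide at 1 µM.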